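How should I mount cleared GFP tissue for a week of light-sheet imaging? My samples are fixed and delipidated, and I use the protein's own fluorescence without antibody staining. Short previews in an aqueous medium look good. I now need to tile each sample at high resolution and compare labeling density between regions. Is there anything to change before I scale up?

Yes, add 1% (w/w) EDTP to the matching solution, mounting gel and imaging bath. It is sold as Quadrol and is a different compound from EDTA.

A compatible medium and a gentle laser may not be enough, because GFP fades at room temperature as well as bleaching in the beam. Regions scanned last can then look sparsely labeled. EDTP makes cleared tissue roughly 40% brighter and slows the decline.

1. Mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. Alternatively, try 1 g EDTP in 99 g of your own aqueous medium. Measure the refractive index and pH.
2. Soak the tissue in darkness at 25 °C until transparent, replacing the solution daily. Allow 30–60 minutes for a 200 µm slice to brighten. A day is an untested starting point for millimeter slabs.
3. If you embed, make 2% agarose in that solution and set it at 4 °C.
4. Fill the chamber with solution containing 1% EDTP, or the additive will wash out.
5. Keep exposure low, since protection is partial. Afterward, reimage the first tile.

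The mechanism is unknown and the evidence over days is largely qualitative, so rehearse on neighboring slices with and without EDTP. Add a pH-matched control, because EDTP is alkaline and GFP responds to pH. Take a baseline after equilibration, run your planned exposures, and divide final by initial background-subtracted intensity to get retention. Regions imaged only at the start and end will separate storage fading from bleaching. Check tissue dimensions too.

Stay at 1%, as higher doses can alter tissue size, and do not count on ascorbate, glutathione or triethanolamine alone as replacements. Other fluorophores, Histodenz media and SDS-cleared tissue each need a pilot. The recipe is not meant for live or solvent-cleared samples.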